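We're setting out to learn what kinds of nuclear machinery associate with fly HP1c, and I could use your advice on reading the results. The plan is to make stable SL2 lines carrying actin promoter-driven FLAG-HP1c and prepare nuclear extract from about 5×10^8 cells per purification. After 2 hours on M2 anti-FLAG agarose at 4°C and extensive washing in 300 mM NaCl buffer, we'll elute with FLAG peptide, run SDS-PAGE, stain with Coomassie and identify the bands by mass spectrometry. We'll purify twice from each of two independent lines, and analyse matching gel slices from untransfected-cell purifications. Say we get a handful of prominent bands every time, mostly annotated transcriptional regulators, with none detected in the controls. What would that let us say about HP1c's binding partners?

This purification favours stable, abundant partners. Washing at 300 mM NaCl removes many weak electrostatic contacts, peptide elution leaves much of the resin-bound background behind, and a prominent Coomassie band requires a substantial amount of protein. Absence from the matching control slices argues against proteins that simply bind M2 agarose, while recovery from both lines excludes a quirk of one line.

Could driving tagged HP1c from an actin promoter in cultured cells create these associations? Excess bait mostly yields more free bait, along with chaperones and abundant sticky proteins such as ribosomal components. To mislead you about the kind of machinery involved, it would have to select the same few, relatively scarce transcriptional regulators in quantity and hold them through the salt washes, despite having no normal relationship with them. That is unlikely for a fly protein in fly nuclei, with its partners expressed from their own genes. Expression level may shift the proportions recovered, but it should not change your broad conclusion.

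You could therefore say that HP1c associates reproducibly and stably with a small set of proteins in SL2 nuclei, predominantly transcriptional regulators, either directly or as part of shared complexes. That points to a role in gene regulation, rather than the mainly structural heterochromatin role that the HP1 name might suggest. The strongest recurring bands are your best candidates for its core partners.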